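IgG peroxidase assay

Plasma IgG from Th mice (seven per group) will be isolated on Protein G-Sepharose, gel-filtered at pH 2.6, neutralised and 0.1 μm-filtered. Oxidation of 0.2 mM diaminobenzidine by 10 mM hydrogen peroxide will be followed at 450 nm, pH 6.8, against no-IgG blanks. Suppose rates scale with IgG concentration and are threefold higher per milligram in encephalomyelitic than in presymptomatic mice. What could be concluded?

Proportionality to IgG concentration cannot identify the catalyst, because a contaminant would scale too. Myeloperoxidase is the obvious candidate, since it rises with inflammation and is about the size of IgG. Roughly, plasma contains 0.1 μg/mL against several mg/mL of IgG. Even a modest hundredfold depletion on Protein G leaves about 0.2 pM in an assay containing 0.1 mg/mL IgG. At 100 turnovers per second, that gives about 1 nM product per minute, whereas a measurable rate needs a few hundred. Acid gel filtration also dissociates immune complexes and separates smaller proteins such as haemoglobin, and 10 mM peroxide rapidly inactivates myeloperoxidase. Conventional enzyme carryover is therefore an unlikely explanation.

Haem or redox metal held by the IgG itself is more plausible. Haem on 1% of the molecules, about 7 nM, turning over roughly once per second would give 0.4 μM per minute. Acid treatment should remove loosely held material, but tightly bound cofactor could remain. This would affect the mechanism, while the activity would still belong to the IgG complex. Peroxide is in large excess, and initial rates proportional to IgG argue against diaminobenzidine depletion.

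The reasonable conclusion is that the purified IgG carries peroxidase-like activity, about threefold higher per milligram in encephalomyelitic than in presymptomatic mice. The result does not distinguish more catalytic antibodies from greater cofactor loading, locate the activity in the antigen-binding site, or show that it contributes to disease.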